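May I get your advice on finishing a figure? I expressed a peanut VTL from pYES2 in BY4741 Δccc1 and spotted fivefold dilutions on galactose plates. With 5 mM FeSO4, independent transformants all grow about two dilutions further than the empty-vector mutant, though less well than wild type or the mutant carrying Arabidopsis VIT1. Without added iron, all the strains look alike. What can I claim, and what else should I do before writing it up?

This pattern appears when a protein relieves the cytosolic iron excess that holds back cells lacking Ccc1. The choice of yeast becomes a concern when a plant VTL gives no rescue in BY4741, because it might still work in DY150 and should be retested there. Your construct already rescues, so there is no false negative to chase and no need to change strains.

1. Show the plates with and without iron side by side, including every control. Equal growth on the unsupplemented plate argues against a general growth advantage.
2. State the strain, vector, medium, iron concentration and dilution factor in the legend.
3. Describe the result as partial complementation. The empty-vector mutant is the proper reference, and matching wild type is not required.
4. Conclude that the data support removal of iron from the yeast cytosol by the peanut protein.

Growth alone cannot separate storage in the vacuole from export across the plasma membrane. Claims about metal specificity or location in peanut cells would also need their own experiments. Within those limits, you can write it up now.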